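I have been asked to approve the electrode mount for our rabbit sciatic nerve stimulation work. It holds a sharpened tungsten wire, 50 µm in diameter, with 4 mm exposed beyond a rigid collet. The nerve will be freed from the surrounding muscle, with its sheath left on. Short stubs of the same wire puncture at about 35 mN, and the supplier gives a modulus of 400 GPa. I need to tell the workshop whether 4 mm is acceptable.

Ordinarily I would treat the tip as pinned, with K = 0.7, but that trusts a round, loose nerve to hold it still. The point could skid, or the nerve could roll away with it. My baseline must be fixed-free, K = 2.

For this wire, I = πd⁴/64, and the buckling load is π²EI/(KL)². Pinning predicts about 155 mN, over four times what I need. A free tip gives only 19 mN, well below 35 mN, so I cannot approve the mount.

I could thicken the wire, but then I would have to remeasure the puncture force. Shortening is simpler. The fixed-free load reaches 35 mN at about 2.9 mm, and my allowance for scatter and tolerance comes on top of that. I will request 2 mm, giving about 76 mN, provided that reaches our fascicles.

This reasoning rests on limited evidence from excised ganglia, so I will record force and video over repeated insertions into fresh nerve, watching for bowing without the sudden force drop of puncture.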